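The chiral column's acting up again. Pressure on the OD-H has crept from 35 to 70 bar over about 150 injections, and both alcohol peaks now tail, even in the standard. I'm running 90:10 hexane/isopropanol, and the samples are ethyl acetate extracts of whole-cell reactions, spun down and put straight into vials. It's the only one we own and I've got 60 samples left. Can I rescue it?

Probably, yes. Rising pressure with tailing in the standard suggests cell debris, protein and lipid on the inlet. Ethyl acetate is the other suspect, because it attacks the coated OD-H phase, so stop injecting it.

1. Remove any guard or inline filter and retest, then check the pressure without the column. You may only need a cheap replacement part.
2. Flush with pure isopropanol for two to three hours, starting at 0.1 mL/min and going to 0.2 for a 4.6 mm column if the leaflet's pressure limit allows. Re-equilibrate in 90:10 and run the standard.
3. If pressure stays high, repeat with the column reversed and the detector disconnected. This can clear the frit, but is a last resort because it may disturb the bed.
4. If pressure recovers but tailing remains, try ethanol at similarly low flow. Persistent tailing suggests a void or damaged phase, which washing won't repair.

Dry the remaining extracts over sodium sulfate, evaporate gently in case your alcohol is volatile, redissolve in mobile phase and pass through 0.2 µm PTFE. Fit a guard cartridge too.

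If resolution is at least 1.5, finish the set with a racemic standard every ten injections. Otherwise, borrow time on a chiral GC or buy the immobilised Chiralpak IB, which tolerates ethyl acetate but needs the separation rechecked.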